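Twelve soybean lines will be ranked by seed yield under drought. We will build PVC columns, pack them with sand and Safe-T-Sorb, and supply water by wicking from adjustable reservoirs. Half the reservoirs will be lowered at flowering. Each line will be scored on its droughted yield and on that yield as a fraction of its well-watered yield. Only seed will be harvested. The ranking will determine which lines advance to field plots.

Both scores require plants that grow well apart from the drought. In this system, bare PVC leaves soybean stunted and shallow-rooted even when well watered, whereas polyethylene-lined columns support healthy seed production. If the stunting stems from roots meeting the wall, lines with different root habits might suffer unequally, and dividing by control yield would not correct that.

Unlined construction would require about five bare and five lined columns, randomized, equally fertilized and amply watered, to match clearly in mature shoot mass, rooting depth and leaf health. We will therefore install open-ended polyethylene sleeves throughout both treatments before packing.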